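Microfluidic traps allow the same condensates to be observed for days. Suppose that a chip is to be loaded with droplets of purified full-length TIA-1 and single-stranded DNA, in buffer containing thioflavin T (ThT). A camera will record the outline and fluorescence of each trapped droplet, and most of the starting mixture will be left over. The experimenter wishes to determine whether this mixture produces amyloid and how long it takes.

The leftover mixture is the more useful material for this question. Condensates of this composition stain with ThT when new, and they retain their shape and visible brightness while the sample forms fibrils. Following an individual droplet until it changes can thus miss the whole process. A modest brightening has not been excluded, but a camera trace can serve as a clock only after it has been shown to follow an independent measure of fibrils.

The procedure has five steps.

1. At mixing, place part of the sample in a fluorometer or plate reader and begin recording total ThT fluorescence. Measure a blank of dye and DNA alongside it. Where possible, include the protein with its fibril core, residues 336–360, deleted, which forms droplets without detectable fibrils.
2. Continue until the signal has risen clearly above the controls and levelled off. The half-time is the time at which fluorescence equals (baseline + plateau)/2. Obtain it from independent preparations, since many droplets from one mixture still represent one preparation. Assign separate half-times to a curve with two phases.
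3. Examine fresh and aged portions by negative-stain electron microscopy. New fibrils confirm the meaning of the fluorescence rise. If the two methods disagree, another assay is needed before a conclusion is drawn.
4. Record the trapped droplets with fixed, non-saturating settings. These images describe appearance, and no visible change is required for a finding of amyloid.
5. If further support is wanted, add preformed core-peptide fibrils to parallel wells. They markedly shorten the half-time of full-length protein and leave the deletion variant unconverted.

The result describes the mixture as a whole. It does not reveal whether fibrils lie inside the droplets, and half the signal need not represent half the protein. When bulk fluorescence rises and new fibrils are seen, report amyloid formation with the bulk half-time, even if every trapped droplet looks as it did at loading.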